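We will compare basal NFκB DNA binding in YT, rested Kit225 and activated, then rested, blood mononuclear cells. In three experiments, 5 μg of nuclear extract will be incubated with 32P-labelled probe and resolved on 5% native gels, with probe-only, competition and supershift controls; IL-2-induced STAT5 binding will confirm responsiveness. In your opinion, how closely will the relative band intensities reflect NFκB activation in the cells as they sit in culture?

The relative intensities should be a good, semiquantitative guide to how much active NFκB is in the nuclei of the cultured cells.

One might wonder whether extraction itself could create the binding. That would require either signalling during harvest or stripping IκB from latent NFκB. A normal, prompt preparation on ice with protease and phosphatase inhibitors suppresses the phosphorylation and degradation needed for signalling. Stripping IκB takes dissociating agents such as deoxycholate, which standard extraction buffers lack. Most latent NFκB is also removed with the cytoplasm before the nuclei are extracted. All three cell types receive the same handling, so preparation is an unlikely source of a reproducible difference.

Competition will establish sequence specificity, supershifts will identify the subunits, and induced STAT5 binding will show that responsive cells yield functional extracts. With equal protein, excess probe and unsaturated exposures, a consistently stronger specific band across the three experiments can be read as greater basal nuclear NFκB DNA binding in those cells.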